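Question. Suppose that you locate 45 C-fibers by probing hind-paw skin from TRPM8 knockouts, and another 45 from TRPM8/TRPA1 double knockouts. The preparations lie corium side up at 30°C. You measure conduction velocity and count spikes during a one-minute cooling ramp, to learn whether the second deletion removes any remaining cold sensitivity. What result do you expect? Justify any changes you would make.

Model answer. A conclusion about every fiber type is being drawn from a small sample. Uncommon types can escape such a sample however large their responses: one unseen among n units may still form about 3/n of the population, here nearly 7%.

I expect similar, weak firing in both groups, inviting the conclusion that TRPA1 adds nothing. Yet single knockouts keep a strongly responding class that probing can miss, probably because it is sparse, even when its members are mechanosensitive. Limited evidence suggests that double knockouts are depleted of it.

I would keep the probed units for prevalence and add a non-contact ice search in each genotype, running both searches at 33–35°C because 30°C may obscure warm thresholds. I would screen at least 100 filaments per line, report positives over filaments tested, and give each isolated unit the controlled ramp. Any apparent depletion would require comparable search effort and pharmacological confirmation before being attributed to TRPA1.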